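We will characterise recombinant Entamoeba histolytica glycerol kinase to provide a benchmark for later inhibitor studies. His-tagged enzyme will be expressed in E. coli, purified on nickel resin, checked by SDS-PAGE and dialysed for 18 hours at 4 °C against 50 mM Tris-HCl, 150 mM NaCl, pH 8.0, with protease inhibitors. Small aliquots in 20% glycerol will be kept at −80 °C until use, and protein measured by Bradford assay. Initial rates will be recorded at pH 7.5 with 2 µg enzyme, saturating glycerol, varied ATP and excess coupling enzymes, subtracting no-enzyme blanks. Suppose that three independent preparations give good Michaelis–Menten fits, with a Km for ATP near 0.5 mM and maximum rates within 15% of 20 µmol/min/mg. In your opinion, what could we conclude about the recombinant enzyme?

Glycerol kinase transfers a phosphate from ATP to glycerol, producing glycerol 3-phosphate and ADP. A coupled assay converts the formation of one product into a continuous signal, and with the coupling enzymes in excess, the initial rate reports the kinase step. Varying ATP at saturating glycerol then gives the Km for ATP and the maximum rate, while the no-enzyme blanks remove background from the reagents.

The storage buffer does contain one of the substrates. Glycerol at 20% is roughly 2.7 M, so even a thousandfold dilution would carry a few millimolar into the assay. That would matter in a measurement of the Km for glycerol, but here glycerol is deliberately saturating, and a little more leaves the ATP curve unchanged.

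The rates are also comfortably measurable. At 20 µmol/min/mg, 2 µg of enzyme makes 40 nmol of product per minute. In a 1 mL NADH-linked assay, for example, that is roughly 0.25 absorbance units per minute. Agreement among three independent preparations indicates that expression, purification and storage deliver consistently active material.

You could conclude that the recombinant protein is an active glycerol kinase that follows Michaelis–Menten kinetics with respect to ATP, with a Km of about 0.5 mM and a maximum specific activity of about 20 µmol/min/mg at pH 7.5 and saturating glycerol. Reported with the assay temperature, buffer composition and spread between preparations, these values are a sound benchmark for inhibitor studies. Running those studies near 0.5 mM ATP should give an uninhibited rate of about 10 µmol/min/mg and good sensitivity to compounds that compete with ATP.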